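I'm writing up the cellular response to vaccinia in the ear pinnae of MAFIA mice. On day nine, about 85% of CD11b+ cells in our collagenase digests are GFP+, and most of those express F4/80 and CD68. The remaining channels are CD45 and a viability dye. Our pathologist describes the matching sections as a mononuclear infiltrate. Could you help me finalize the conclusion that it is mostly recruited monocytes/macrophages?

Your panel lacks Ly6G, and day nine is when Ly6C+Ly6G+ cells can dominate a virus-infected ear, having accumulated after the monocytes. They can be GFP+, F4/80+, CD68+ and mononuclear while probably not being monocyte-derived, so they could make up much of your 85%. How widely this occurs is uncertain, but one more cohort will answer it for your model.

1. Repeat on days 3, 6, 9 and 12, adding Ly6C and Ly6G. Choose 1A8 over the cross-reactive Gr-1 antibody.
2. Gate viable CD11b+ singlets, discarding CD19+, CD90+ and NK1.1+ cells.
3. Plot Ly6C against Ly6G first, then evaluate your original markers within each population against fluorescence-minus-one tubes.
4. Take the Ly6G− percentage as the highest possible monocyte/macrophage share.
5. If available, run CX3CR1-GFP mice alongside your MAFIA animals. Reporter-negative Ly6G+ cells are unlikely to descend from monocytes.

Keep your conclusion only if most cells also lack Ly6G. If you must submit first, describe "mononuclear CD11b+ myeloid cells expressing Csf1r-GFP, F4/80 and CD68."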